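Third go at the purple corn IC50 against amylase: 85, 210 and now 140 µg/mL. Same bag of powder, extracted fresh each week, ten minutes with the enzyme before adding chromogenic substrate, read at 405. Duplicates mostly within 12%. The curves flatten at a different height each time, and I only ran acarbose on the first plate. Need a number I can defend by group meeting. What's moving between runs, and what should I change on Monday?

My best bet is the weekly extraction, since your duplicates agree reasonably and a changing plateau suggests changing composition or solubility. Without acarbose on each plate, though, you can't exclude the assay.

- Extraction differences change what you dose. Mix the bag well, fix the solvent, time and temperature, and measure dry yield.
- Pigment or haze can distort the plateau. Spin extracts after dilution in buffer, check the top dose's pH, and subtract enzyme-free slopes at every dose.
- Enzyme activity may be drifting. Dilute it fresh, match control rates, and use only linear slopes.

Before Monday, refit all three runs for the concentration giving an actual 50% inhibition. Fitted midpoints aren't comparable when plateaus differ, so this may shrink the spread.

On Monday, make three independent extracts and test them on one plate with acarbose, using eight doses in duplicate and a second plate for blanks. Repeat with frozen aliquots on two more days. Differences within a plate implicate extraction, while everything shifting with acarbose implicates the assay.

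Report the geometric mean and confidence interval across extracts. If time runs out, say about 140 µg/mL, range 85 to 210, n = 3, preliminary. If curves barely reach 50%, report inhibition at a fixed dose.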